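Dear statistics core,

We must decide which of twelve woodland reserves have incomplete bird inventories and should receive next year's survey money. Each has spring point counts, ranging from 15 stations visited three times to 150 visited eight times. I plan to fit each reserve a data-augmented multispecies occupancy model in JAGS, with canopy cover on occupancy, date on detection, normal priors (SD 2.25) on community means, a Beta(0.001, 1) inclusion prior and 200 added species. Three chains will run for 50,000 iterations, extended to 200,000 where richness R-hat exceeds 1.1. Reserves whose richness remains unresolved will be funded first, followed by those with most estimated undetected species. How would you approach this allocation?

The allocation depends on what makes richness look unresolved. Unequal effort is not itself a flaw, since the model accounts for stations and visits, and thin surveys should generally give wider intervals. Your priors on community means are reasonable on the logit scale, and the inclusion prior discourages runaway richness. Two hundred added species is probably ample for woodland birds, unless the posterior approaches that ceiling.

The larger risk arises if unresolved means that R-hat still exceeds 1.1. R-hat measures agreement among chains. In augmented models, inclusion indicators, occupancy states and community parameters constrain one another, so JAGS can move slowly. A reserve with 150 stations has tens of thousands of latent states and may mix badly despite a nearly complete list. Even if no species were missing, richness could sit at the observed count, with a rare excursion in one chain inflating the diagnostic.

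Conversely, chains for a 15-station reserve could agree perfectly on a broad distribution allowing dozens of missing species. Your rule could therefore fund the well-surveyed reserve first. Sparse data can also cause poor mixing, but R-hat cannot tell you which cause applies, and running 200,000 iterations does not remove that ambiguity.

I would keep the model and make one change: remove convergence failure as a funding criterion. Treat those fits as unfinished computation, marginalizing the latent states if necessary, and then rank all twelve reserves by estimated undetected species, with intervals alongside. I am confident that the present rule risks misdirecting money, though I cannot tell how many awards would change.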